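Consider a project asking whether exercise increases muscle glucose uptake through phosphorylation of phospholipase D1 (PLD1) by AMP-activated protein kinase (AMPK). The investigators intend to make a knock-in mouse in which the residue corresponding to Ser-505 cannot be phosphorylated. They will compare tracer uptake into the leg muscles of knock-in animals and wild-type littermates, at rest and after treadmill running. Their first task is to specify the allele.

Choose glutamine as the replacement, and verify basal activity before making any animals. Alanine is the convention, and remains the default at other sites, but at Ser-505 it seems to abolish basal lipase activity. That warning rests on anecdote. If it holds, an alanine mouse would lack PLD1 activity altogether, and poor uptake after exercise could not be attributed to lost phosphorylation.

S505Q separates the two properties. It blocks AMPK phosphorylation yet retains basal lipase activity. In C2C12 muscle cells, it supports resting glucose uptake about as well as wild type but loses most of the rise on glucose deprivation. Its behavior in exercising animals is what the project must discover.

Locate the equivalent residue in mouse PLD1, make the substitution in an expression construct, and sequence it completely. Assay unstimulated activity beside wild type and empty vector, comparing vector-subtracted values at matched expression. Adding the alanine version tests the warning cheaply. Then confirm that phosphorylation and stimulation are lost. If basal activity remains, commission the glutamine allele.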